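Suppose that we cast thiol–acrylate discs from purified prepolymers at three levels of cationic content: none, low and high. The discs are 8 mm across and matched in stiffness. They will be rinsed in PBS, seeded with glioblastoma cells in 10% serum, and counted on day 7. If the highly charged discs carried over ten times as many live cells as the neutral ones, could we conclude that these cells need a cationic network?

Stiffness is the usual rival explanation, but it has been matched. Less obvious is that purification comes before the last reaction, and the finished material gets only a rinse.

Whatever a final reaction leaves behind goes into the assay. Identical handling does not cancel its influence, because the variable under test may help some samples withstand it. A property that merely offsets a handicap then looks like a requirement.

Here the handicap is probably unbound polymer or solvent leaching from the discs, and strong charge appears to offset it. Neutral and weakly charged discs would score too low, and we might reject perfectly usable networks.

The result would therefore show a charge effect only for gels as prepared. Briefly rinsed thiol–acrylate gels can suppress colonization despite purified prepolymers, and cleaning the cured gels can erase even a thirteenfold gap. Split every formulation into rinsed and dialyzed groups, timing the casting so that all are seeded together. Dialyze for several days against a large excess of water, changed daily, then disinfect for one hour in 70% ethanol. Give some undialyzed discs ethanol too, since it may itself extract residues. Wash all discs three times in sterile PBS and equilibrate in medium for an hour at 37°C. Count on days 3 and 7, and calculate the cationic-to-neutral density ratio for each treatment. If dialysis brings it toward one by improving the neutral discs, the cells do not need a cationic network.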